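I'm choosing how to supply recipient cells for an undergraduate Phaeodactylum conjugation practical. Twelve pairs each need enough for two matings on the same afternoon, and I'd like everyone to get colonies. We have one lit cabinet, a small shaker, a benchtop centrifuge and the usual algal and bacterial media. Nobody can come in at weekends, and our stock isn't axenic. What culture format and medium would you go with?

I'd supply lawns grown on ½×L1 with 1% agar and 5% LB. Lawns are the standard recipients, need no shaking and scrape off already concentrated, leaving your shaker and centrifuge free for the donors. The LB roughly doubles both the harvest and the colonies you get from a given number of cells, and the same agar serves for mating. Allow one lawn per mating plus spares, so about 30, and check that they fit in the cabinet unstacked.

Start a liquid L1 culture about two weeks ahead, building up to 300 mL. On a Friday, spread about 2.5 × 10⁷ cells per plate and grow at 18 to 20°C in the light. You can then mate on Tuesday, move to selection on Thursday and count colonies about two weeks later, all without weekend work.

On the day, scrape and pool the lawns in L1 yourself, so nobody is stuck with a poor one. Adjust to 5 × 10⁸ cells/mL by haemocytometer. For each mating, mix 200 µL with 200 µL of donor, grown to an OD600 of 0.8 to 1.0 and concentrated 100-fold in SOC. That takes about 600 mL of donor including spare, so check your shaker and rotor capacity. Spread on well-dried ½×L1 plates with 5% LB, give them 90 minutes in the dark at 30°C, then return them to the cabinet. For a ble marker, select on 20 µg/mL phleomycin.

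A non-axenic stock usually conjugates fine, and can be grown with LB as long as its bacterial load is low. Check the lawns under the microscope and discard any slimy ones. If bacteria are plentiful, reduce them with antibiotics well beforehand and try lawns with and without LB, mating equal numbers of diatoms. If shelf space is tight or bacteria still overrun the agar, use about a litre of exponential culture in liquid L1, swirled on weekdays and harvested at 3,000 × g for 10 minutes. That works too, but means more spinning and fewer colonies.

For the best chance of everyone getting colonies, rehearse once with the same stock a month ahead, make one of each pair's matings a proven control episome, and run a few spare matings yourself. Have students plate both a fifth and the remainder of each recovery, so even weak matings show something.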